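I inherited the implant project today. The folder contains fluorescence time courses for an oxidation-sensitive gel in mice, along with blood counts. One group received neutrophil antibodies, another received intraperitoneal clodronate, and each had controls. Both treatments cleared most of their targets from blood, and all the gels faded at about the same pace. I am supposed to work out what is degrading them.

My first thought is some third cell type, but have I actually excluded these two? Clodronate can leave implant macrophages nearly untouched. A trickle of neutrophils could also keep delivering enough oxidant. Neither lineage is ruled out.

I need explant counts, early and around the control half-life, with intracellular Ly6G staining. Treated divided by control gives me the fraction left, though even a tiny fraction won't reassure me.

So most of my effort should go into disabling the chemistry. I'll request gp91phox-deficient mice with controls of matching sex and background, normalize to early fluorescence, and compare times to half signal. If those gels persist, the burst matters despite the depletion curves.

Then I'll use irradiation and stem cell transplantation, harvesting during any plateau and at its end. Does breakdown start when neutrophils come back? I'll run oxidized alginate alongside, since its hydrolysis should proceed regardless.

If both tests agree, I can argue that functional neutrophils are important. Precedent is slim and macrophages are affected too, so claiming specificity would take something like neutrophil rescue.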